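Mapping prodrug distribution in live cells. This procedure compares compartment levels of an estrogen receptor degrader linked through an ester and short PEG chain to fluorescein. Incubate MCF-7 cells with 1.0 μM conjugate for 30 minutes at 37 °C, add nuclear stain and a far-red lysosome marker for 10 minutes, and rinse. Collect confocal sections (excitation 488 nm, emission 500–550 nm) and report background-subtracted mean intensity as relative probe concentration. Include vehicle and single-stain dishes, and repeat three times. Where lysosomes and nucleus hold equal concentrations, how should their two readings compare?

Reading intensity as concentration assumes that each fluorescein molecule is equally bright in both compartments. Shared optics and settings cancel, but the chemical surroundings do not.

The largest difference is pH. Fluorescein's bright dianion forms with a pKa near 6.4, so it predominates in the nucleus at about pH 7.2. In lysosomes, at pH 4.5–5.0, only a few percent remains in that form. The protonated forms absorb less at 488 nm and emit less efficiently. Conjugation may shift the pKa somewhat, but an ordinary fluorescein label retains this sensitivity, whether or not the ester has been cut. Background subtraction and single-stain dishes cannot correct a multiplicative loss.

Other ions, amino acids or reactive oxygen species could also alter brightness. However, collisional quenching generally needs high concentrations of an effective quencher, and substantial oxidation is unlikely during this short incubation. These effects should be minor beside protonation.

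Ester cleavage is a separate limitation, since released dye can move independently of the drug. It does not alter the equal-concentration comparison, but the map represents all fluorescein-bearing species.

At equal concentrations, lysosomes should read much dimmer than the nucleus, roughly five- to tenfold or more, so the procedure would understate lysosomal probe. Correction requires measuring the conjugate's brightness against pH and applying measured compartment pH values. Imaging immediately before and after clamping cells to neutral pH with nigericin and monensin in high-potassium buffer provides a check, although probe may redistribute. A pH-insensitive label is another option, provided localisation is rechecked.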